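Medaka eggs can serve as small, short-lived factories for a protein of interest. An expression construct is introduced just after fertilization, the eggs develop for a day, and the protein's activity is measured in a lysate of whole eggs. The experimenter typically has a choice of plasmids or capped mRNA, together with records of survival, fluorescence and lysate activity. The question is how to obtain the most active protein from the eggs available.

Inject an ef1αA-driven Ds plasmid, together with Ac transposase mRNA, into the yolk. The case for doing so follows from what the measurement contains:

Lysate activity = activity made in the embryo + activity made elsewhere in the egg.

If only the first term mattered, cytoplasm would be the right target, since transfer out of medaka yolk is poor. Grinding the whole egg adds the second term, and ignoring it can sacrifice over two thirds of the attainable signal.

Next, the sum depends on how well a given construct works where it lands. Cytoplasmic delivery yields much the same from ef1αA plasmid, β-actin plasmid and mRNA. Moving to yolk multiplies ef1αA output by about 3.5, does little for mRNA and slightly depresses β-actin. The yolk syncytial layer may favor ef1αA, though this has not been demonstrated. Either way, construct and site must be selected as a pair.

Finally, dead and nonexpressing eggs supply nothing:

Yield per injection = activity per positive egg × survival fraction × positive fraction.

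The yolk route leaves about four fifths as many survivors, nearly all of them positive. Four fifths of 3.5 is close to a threefold net advantage.

To realize it, clone the coding sequence downstream of ef1αA, with a luciferase-EGFP fusion for tracking where tolerated. Make a solution of 10 ng/µL plasmid and 100 ng/µL Ac mRNA. Rest one-cell eggs in wells without orienting them, allowing 25% extra, and expel 2–4 nL within each yolk. Culture at 28°C and harvest at one day, as activity later wanes. Choose fluorescent eggs, expecting mainly yolk signal, and homogenize them complete at a starting ratio of 40 eggs to 50 µL of buffer. Centrifuge, then assay the supernatant with uninjected lysate as the reference.

The equations are general, but the multipliers are thinly supported. Check them by calculating yield at both sites for your own protein, particularly with another promoter or species. When the goal is embryonic expression or germline transmission, the second term is irrelevant and cytoplasmic injection remains correct.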